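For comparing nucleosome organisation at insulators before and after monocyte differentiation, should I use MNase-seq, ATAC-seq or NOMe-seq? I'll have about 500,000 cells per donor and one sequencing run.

I'd choose ATAC-seq. With one run shared across donors and two states, it concentrates reads at open sites, including CTCF-bound insulators, and shows both accessibility and the nearest flanking nucleosomes. Its limitation is that nucleosome signal fades when a site closes, so lost signal doesn't necessarily mean lost positioning.

Use Omni-ATAC on 50,000 cells per reaction, with viability above 90% and as few neutrophils as possible. Aim for at least four donors, each sampled before and after differentiation, at about 50 million pairs per library. Keep the nucleosome-sized fragments during cleanup. Centre on oriented CTCF motifs within published monocyte and macrophage ChIP peaks, call positions with NucleoATAC, and include donor in your statistical model.

MNase-seq is better if your main question is spacing across several nucleosomes, or what occupies sites that close. Your cell numbers are workable but leave little for titration, and you'd need matched digests and around 50 to 100 million pairs per sample even for comparing groups of sites.

NOMe-seq wins if you need DNA methylation and occupancy on the same molecules. Genome-wide coverage would quickly use up your run, so it best suits amplicons at selected insulators.

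If cells allow, reserve 100,000 per state for CTCF CUT&RUN, which would tell you whether the changes follow CTCF binding.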